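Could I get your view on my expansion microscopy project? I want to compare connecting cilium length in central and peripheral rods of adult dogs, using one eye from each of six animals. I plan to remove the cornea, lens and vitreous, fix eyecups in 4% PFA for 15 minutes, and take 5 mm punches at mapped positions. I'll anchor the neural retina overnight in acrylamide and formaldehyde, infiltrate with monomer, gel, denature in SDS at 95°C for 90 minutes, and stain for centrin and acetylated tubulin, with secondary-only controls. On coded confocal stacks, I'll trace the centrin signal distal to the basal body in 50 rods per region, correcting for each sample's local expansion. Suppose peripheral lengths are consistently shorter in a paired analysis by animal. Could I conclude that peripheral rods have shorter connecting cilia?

What could make peripheral cilia look shorter when they are not? Unequal expansion is my first candidate, since central and peripheral retina differ in thickness and may swell differently. A single gel-wide factor could mislead, but the plan corrects each sample for its local expansion. The brief fixation, overnight anchoring and hot SDS treatment should also allow good expansion, and using isolated neural retina removes the collagen-rich sclera and tapetum that might resist it.

Fifteen minutes of fixation could leave outer segments fragile. Still, removing the lens and vitreous gives the fixative direct access, and both regions are fixed together in one eyecup. The connecting cilium has a sturdy microtubule scaffold, and acetylated tubulin continuing beyond the centrin signal helps distinguish a true endpoint from a broken shaft.

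I then ask whether centrin marks the right structure. It lies along the inner scaffold of the connecting cilium and also in the centrioles, so including the basal body would inflate lengths. Tracing only distal to it avoids that. Acetylated tubulin alone would overestimate length because it continues into the outer segment, but here it supplies the anatomical context. Weak labelling could truncate traces, although expanded, denatured tissue is readily penetrated, and I see no particular reason for poorer access in the thinner periphery.

Geometry and cell identity are my remaining concerns. Peripheral rods may lie at different angles, but tracing through stacks avoids the foreshortening of a projection. At roughly fourfold expansion, a cilium should span several micrometres, comfortably above confocal resolution. Cones are more common centrally, yet rods greatly outnumber them almost everywhere in the dog, and their broader inner segments help exclude them.

I would go ahead as planned. If the paired difference is consistent, I am fairly confident you could conclude that rods at the sampled peripheral positions have shorter connecting cilia, as delineated by centrin. The risk of a regional artefact explaining that result seems low.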